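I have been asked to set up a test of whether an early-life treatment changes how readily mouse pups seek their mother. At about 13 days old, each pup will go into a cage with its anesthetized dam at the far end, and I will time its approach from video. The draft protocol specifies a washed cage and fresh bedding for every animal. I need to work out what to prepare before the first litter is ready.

Nothing on that floor will smell of home. Most pups may freeze there despite their mother's scent, leaving both groups stuck at the time limit. I'll therefore save soiled bedding from each litter's own cage and evenly spread 30 cc of it, mixed with 100 cc of clean corncob, in a standard cage. Every pup gets a cleaned, dried cage and a new portion. That ratio is only a working starting point, so I'll first confirm that most untreated pups from several litters set off and reach her within five minutes.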